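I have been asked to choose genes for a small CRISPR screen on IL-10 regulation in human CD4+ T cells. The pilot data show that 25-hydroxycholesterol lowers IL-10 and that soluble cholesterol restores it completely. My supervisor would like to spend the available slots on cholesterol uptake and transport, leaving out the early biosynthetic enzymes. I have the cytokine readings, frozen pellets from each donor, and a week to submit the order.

Nobody has looked at SREBP-2 targets in the rescued wells. Dropping the early enzymes assumes that IL-10 returned while synthesis was still repressed. But cholesterol given with this oxysterol can restore those transcripts, in which case I might discard the very genes we need.

So the pellets come first. I need vehicle, oxysterol, cholesterol alone and the combination from each donor, with qPCR for LDLR, HMGCS1, FDFT1 and DHCR7. I'll subtract reference Ct from target Ct, calculate 2^(−ΔCt), and divide by the same donor's vehicle value.

If the combination leaves the genes low, bypass is probable and a transport-focused library is reasonable. If they come back, I can't separate cholesterol supply from restarted synthesis or neutralisation of the oxysterol. The early enzymes then stay in the order.

Next I want an independent block, so I'll titrate atorvastatin around 5 µM, with and without 250 µM mevalonate. A loss of IL-10 that mevalonate reverses would argue for covering the pathway properly. I wouldn't be put off by mevalonate failing against the oxysterol, which also represses enzymes further down.

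To rank the side branches, I'll ask whether prenyltransferase inhibitors copy the statin and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol undoes its effect. For IL-10 I expect not, which would lower their priority. I'll also assay cellular cholesterol before describing these cells as depleted, remembering that a normal total can hide a change in one membrane pool.

If genes and cytokine both recover, my design note will say that cholesterol counteracted the oxysterol and IL-10 tracked pathway expression. Flux remains a hypothesis without isotope tracing. I'll keep some uptake genes, since lipid supply may contribute, and include MAF only as a candidate mediator. Nobody knows why the transcripts recover, so I'll repeat the four conditions at the screen's longer culture time.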